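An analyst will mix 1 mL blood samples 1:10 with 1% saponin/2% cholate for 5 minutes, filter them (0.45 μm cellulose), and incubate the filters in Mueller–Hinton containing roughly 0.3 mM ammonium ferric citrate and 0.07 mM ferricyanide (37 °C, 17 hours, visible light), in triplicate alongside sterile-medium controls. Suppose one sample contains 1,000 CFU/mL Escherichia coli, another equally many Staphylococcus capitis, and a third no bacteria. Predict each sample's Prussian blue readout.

I picture myself as one of the roughly 1,000 bacteria in that millilitre. For five minutes, blood cells burst around me, but saponin needs cholesterol, which my membrane lacks. Cholate is more threatening. As E. coli, I have an outer membrane and efflux pumps suited to bile. As S. capitis, I am more exposed, and my exposure continues while I wait for filtration. Still, staphylococci do not dissolve in bile as pneumococci do, and blood proteins and lipids take up some detergent.

Next I am caught on the filter, most of the detergent drains away, and I enter warm broth with too little iron reagent to poison me. Could I be too injured to register? Allowing roughly three hours for recovery and 45 minutes per doubling, even 100 survivors could become tens of millions by 17 hours. Killing would have to be nearly complete, or recovery very slow, which seems unlikely with prompt filtration. As we multiply, our metabolism reduces ferricyanide and ferric iron, and Prussian blue forms, helped by light acting on the iron citrate.

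Now I picture the ferricyanide beside the filter from sterile blood. Haemoglobin, glutathione and ascorbate could reduce it, but these are soluble and have mostly passed through. Visible colour would need roughly ten micromolar or more of product in the broth, or a concentrated patch on the filter. The remaining debris offers a small supply of electrons that is not renewed, so I expect slight background at most. The sterile medium reveals any colour caused by light and broth, while the bacteria-free blood tests the residue itself.

I expect both the E. coli and S. capitis samples to form Prussian blue by 17 hours, with S. capitis possibly developing later or more weakly. The sample without bacteria should stay negative, close to the sterile-medium controls.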